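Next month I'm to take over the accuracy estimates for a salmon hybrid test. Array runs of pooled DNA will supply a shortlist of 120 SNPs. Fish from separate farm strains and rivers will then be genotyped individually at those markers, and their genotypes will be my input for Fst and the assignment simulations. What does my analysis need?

The main thing is to calculate parental frequencies straight from the individual genotypes. Salmon array pools inflate Fst, which matters when their frequencies feed a simulation, but ours only nominate markers. My fish are typed singly and come from populations that had no say in the shortlist, so selection bias is covered as well.

I'll compute Fst, simulate pure fish, F1s and backcrosses from the unaltered frequencies, and tally correct assignments for each class. If those rates meet our requirement, I'll sign off the test.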